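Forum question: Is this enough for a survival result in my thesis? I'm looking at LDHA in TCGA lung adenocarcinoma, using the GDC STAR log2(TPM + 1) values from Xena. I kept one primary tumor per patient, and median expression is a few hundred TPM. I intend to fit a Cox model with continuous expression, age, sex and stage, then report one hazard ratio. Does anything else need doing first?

Best answer: Your plan is fine. The choice of expression file becomes a real worry for genes around 1 TPM or below, where reads are so sparse that pipelines can order the same patients differently and support different survival conclusions. That calls for parallel models on two quantifications.

At a few hundred TPM, your gene has plenty of reads, so go ahead with the file you have. Don't log it again. Standardize expression, check proportional hazards, and give the hazard ratio per standard deviation with its confidence interval, pipeline and release.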